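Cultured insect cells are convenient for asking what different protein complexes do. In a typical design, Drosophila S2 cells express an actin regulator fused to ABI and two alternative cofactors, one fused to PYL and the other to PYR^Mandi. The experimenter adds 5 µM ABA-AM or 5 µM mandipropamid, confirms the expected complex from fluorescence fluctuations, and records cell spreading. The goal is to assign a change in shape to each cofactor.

Spreading after ABA-AM could reflect both cofactors. Engineering left PYR^Mandi with a weak response to its parent's ligand, which emerges at micromolar doses even alongside PYL. Natural PYL, by contrast, shows no detectable response to mandipropamid.

Before interpreting shape, measure ABI binding to both receptors under each compound. Then lower ABA-AM until the unintended complex is tolerably rare and the intended one persists. Try 200 nM, aiming for less than a tenth off-target binding. This guidance rests on limited mammalian data, so establish the window in S2 cells directly.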